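Can routine handling remove the very thing being measured?

In a binding assay, a truncated protein can break down during hours in chilled cell extract, possibly through disposal machinery that ordinary inhibitors barely touch. It then seems unable to bind its partner.

In drug profiling, a delicate metabolite can go missing during extended plasma preparation, probably converted into a related one. Its radioactive label survives, so the recovery check passes. Both results describe the handled sample rather than the original.

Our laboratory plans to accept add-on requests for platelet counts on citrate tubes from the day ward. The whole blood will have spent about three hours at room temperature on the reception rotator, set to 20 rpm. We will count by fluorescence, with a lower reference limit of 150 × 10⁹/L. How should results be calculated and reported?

These specimens likewise have hours to alter before we see them. Free platelets are the vanishing form, and clumps are what they become, so we could wrongly report thrombocytopenia. A smear may reassure as falsely as the label does, since small aggregates can escape its criteria.

Even gentle rotation roughly doubles citrate's loss over this period, to about 30%. Magnesium sulfate fares similarly unless kept still, while EDTA barely changes.

1. Multiply by 1.1 unless dilution is already corrected.
2. Divide by 0.70 to estimate the fresh count. A result of 112 suggests 160, which is probably normal.
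3. Report the measured value, marking the estimate as approximate because individuals vary widely.
4. Confirm with a fresh, promptly counted sample, using EDTA unless the patient clumps in it.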